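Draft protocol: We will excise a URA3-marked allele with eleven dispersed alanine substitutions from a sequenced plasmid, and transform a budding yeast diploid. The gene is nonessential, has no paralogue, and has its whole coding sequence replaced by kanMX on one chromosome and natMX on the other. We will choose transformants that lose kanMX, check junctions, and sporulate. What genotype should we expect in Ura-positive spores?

Comments: Polymerase errors needn't trouble you, as the fragment is cut from verified DNA. The design does resemble one in which scattered edits go missing, probably by recombination or repair against an unedited copy. In a heterozygous deletion diploid, that can leave a correctly marked but partly wild-type allele, so normal growth means little until the haploid is sequenced.

That route needs wild-type coding sequence, and both your chromosomes lack it. Expect all eleven substitutions, and proceed as drafted:

1. Select Ura-positive colonies, keeping those sensitive to G418 and resistant to nourseothricin.
2. Confirm both junctions by PCR.
3. Dissect, check that URA3 segregates 2:2 opposite natMX, and assay the Ura-positive haploids.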